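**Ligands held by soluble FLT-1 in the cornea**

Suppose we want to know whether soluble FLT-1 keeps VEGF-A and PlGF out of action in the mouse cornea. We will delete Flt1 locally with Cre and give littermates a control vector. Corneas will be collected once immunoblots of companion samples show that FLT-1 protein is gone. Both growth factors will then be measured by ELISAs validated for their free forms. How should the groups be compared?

Compare the free concentration of each ligand directly between deleted and control corneas.

Such comparisons need an extra step when an antibody is used to release ligand from an occupied receptor. On preloaded mouse FLT-1-Fc plates, the antibody AF471 lowers retained VEGF-A signal but leaves PlGF-2 signal unchanged. A flat free level after antibody treatment therefore cannot exclude a bound pool by itself, and displacement has to be tested for each ligand. In the present design, the gene is deleted and sampling waits until the protein has disappeared. No FLT-1 remains to hold either ligand, so a displacement test would add nothing.

Process the groups together, keep readings within the standard curves, and normalize to total protein. Treating the animal as the replicate, calculate deleted minus control for each ligand, with a confidence interval. A rise supports sequestration by FLT-1. A measurable level that stays flat suggests a small pool or rapid clearance, while an undetectable level calls for a more sensitive assay. Run the two-group comparison as designed.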